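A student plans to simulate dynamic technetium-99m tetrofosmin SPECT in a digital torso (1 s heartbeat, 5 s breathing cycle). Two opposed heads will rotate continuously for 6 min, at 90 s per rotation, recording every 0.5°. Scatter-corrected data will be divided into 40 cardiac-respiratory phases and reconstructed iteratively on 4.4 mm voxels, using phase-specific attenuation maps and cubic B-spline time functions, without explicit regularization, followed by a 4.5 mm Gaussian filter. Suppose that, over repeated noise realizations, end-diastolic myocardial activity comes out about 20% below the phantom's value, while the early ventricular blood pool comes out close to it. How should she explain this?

SPECT reconstruction gives a blurred version of the true distribution. Structures thinner than about two to three times the resolution lose activity to their surroundings, while the centres of large structures keep nearly their true concentration. The end-diastolic wall is roughly 10 mm thick, or just over two voxels, whereas the ventricular cavity is roughly 40 to 50 mm across.

Could dividing the data into 40 phases be responsible instead? Each phase receives about 144 of the 5,760 projections, although the perfectly regular cycles repeat the same angles, leaving views about 20° apart. That is sparse and can cause streaks and some loss of detail. However, the views surround the torso, and iterative reconstruction constrained by the measured counts should roughly preserve activity over the heart. Streaks would mainly make the wall uneven, and they are not needed to explain a deficit of this size. Voxel sampling and the filter alone give an effective blur of roughly 6 mm, enough to lower the mean in a 10 mm wall by about a fifth. Any unrecovered collimator blur adds to that.

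She should explain the result as a partial-volume effect. The wall is thinnest at end-diastole and spills activity into neighbouring voxels, while the broad blood pool is recovered well. This is a systematic resolution bias, so averaging noise realizations does not remove it. She can correct it with a recovery coefficient obtained by blurring the phantom to the reconstructed resolution.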